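When you score the [PSI+] prion in budding yeast by transiently overexpressing tagged Sup35NM, a C-terminal mCherry tag gives false negatives. Across strain backgrounds and prion variants, [PSI+] cells usually look diffuse with Sup35NM-mCherry under conditions in which Sup35NM-GFP shows foci. An occasional strain shows mCherry foci fairly often, but reading diffuse mCherry as [psi-] misclassifies whole strains.

The usual ways of validating a reporter miss this. The mCherry fusion still enhances nonsense suppression and toxicity in [PSI+] cells, and it still forms visible rings and induces [PSI+] in [psi-][PIN+] cells. Western blots show that it is heavily degraded, but so is Sup35NM-TagRFP-T, which reveals foci.

The cause is not established. On gels of unboiled lysates, the mCherry fusion shows less fluorescent aggregate and more fluorescent fragments than the GFP fusion. One possible explanation is that these fragments stay soluble and mask the foci. Another, less consistent with its prion activity, is that the intact fusion joins existing aggregates poorly.

**What to do**

1. Use Sup35NM-GFP. If you need red, use Sup35NM-TagRFP-T with a Leu-Asp linker, which gives GFP-like foci, though that rests on images in one strain background. Both fusions increase toxicity in [PSI+] cells. Deleting PEP4 or PRB1, or adding MG132, does not rescue mCherry.
2. Induce known [PSI+] and [psi-][pin-] controls beside the unknowns, matching construct, conditions and, where possible, background. With the CUP1 promoter, 50 µM copper sulfate works. Compare the fractions of cells with foci.
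3. Run any other reporter beside Sup35NM-GFP in those controls. Accept it if it matches GFP in the positive and stays diffuse in the negative. If neither reporter shows foci, check the induction and the control's prion status.
4. Include a [psi-][PIN+] control, because the GFP and TagRFP-T fusions also induce [PSI+] in such cells. Rings signal new aggregation, but new aggregates can also be dots, so foci alone don't prove that the prion was already there.
5. Confirm status independently, in uninduced cells. With a suitable nonsense marker, a workable test is loss of suppression after three passages on 4 mM guanidine hydrochloride.

**Limits**

The failure concerns detection of existing aggregates by an overexpressed fusion whose Pro-Arg linker works with GFP. Whether it extends to other linkers, native expression or other prions is not established, so check those reporters in a known positive too.

Trust a diffuse result only when the same construct shows clear foci in a known positive, about as often as GFP does. If a [psi-] call rests on Sup35NM-mCherry alone, retest with GFP.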